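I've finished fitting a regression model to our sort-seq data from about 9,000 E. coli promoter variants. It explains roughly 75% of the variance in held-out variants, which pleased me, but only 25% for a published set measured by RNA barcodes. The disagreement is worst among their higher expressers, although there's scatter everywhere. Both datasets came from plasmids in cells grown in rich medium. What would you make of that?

My best bet is that sort-seq compresses your strong promoters, since cells in the top bin all look alike. I'd check these in order:

1. Look for variants piled into that bin, and compare the datasets on log scales. If rank correlation is good but the plot bends, fit a monotonic calibration or censored regression.
2. Their sequences may lie outside your training range, while close relatives inflate your 75%. Hold out whole promoter families and retest. If you included near-consensus promoters, check whether they dropped out between the input DNA and unsorted cells. The strongest can be toxic, leaving the model to learn from weakened survivors.
3. RNA and protein differ, and barcodes or altered transcript starts can add scatter. Restrict the comparison to promoters with several well-counted barcodes, using their replicate agreement as a rough ceiling.

If it's still unclear, measure 20 to 30 of their promoters individually in your reporter. Agreement with your predictions points to assay or construct differences.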